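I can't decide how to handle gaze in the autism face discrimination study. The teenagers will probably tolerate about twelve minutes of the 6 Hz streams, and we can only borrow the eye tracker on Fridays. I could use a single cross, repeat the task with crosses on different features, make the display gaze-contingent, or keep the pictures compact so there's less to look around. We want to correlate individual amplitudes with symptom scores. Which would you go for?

I'd use a single cross on the bridge of the nose, just below the nasion, with a button press whenever it briefly changes colour. A correlation needs reliable individual amplitudes, so spend your twelve minutes on one condition: eight 60-second sequences with short breaks. Keep faces about 7 degrees tall, with the usual 80 to 120% size variation.

The main risk is that teenagers with more symptoms fixate differently, which could itself change amplitude. Book a subset spanning the symptom range on Fridays, run the identical task with tracking, and check whether gaze relates to scores or amplitude. Use a webcam for everyone to catch looking away, since button presses don't prove fixation.

Several cross positions are better if your question is which feature works best for each person, but they leave only a few minutes per position. One cross won't suit everyone, though, which may weaken your correlation. Gaze-contingent presentation is worthwhile only if everyone can come on Fridays, and then just to start each sequence, because pauses break the periodicity. I'd skip compact pictures: in adults, faces of 3 to 5 degrees give weaker identity responses, and where people look still seems to matter. Teenagers may differ, so pilot your size and cross on a few.

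Fix your occipitotemporal electrodes and harmonics beforehand, and correlate odd with even sequences to check reliability before testing symptoms, with age as a covariate. Run the same symptom analysis on the 6 Hz response, since a similar relationship there would suggest general attention or visual differences.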